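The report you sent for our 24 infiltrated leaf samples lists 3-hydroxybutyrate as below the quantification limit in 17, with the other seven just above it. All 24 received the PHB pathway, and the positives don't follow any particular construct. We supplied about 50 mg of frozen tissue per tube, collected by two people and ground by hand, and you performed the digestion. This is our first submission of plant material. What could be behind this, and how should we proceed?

My best bet is that PHB levels are low and there was too little tissue to measure them. Fifty milligrams of frozen leaf is only about 5 mg dry. With everything near the quantification limit, small differences could decide which samples cross it, so please don't rank constructs on these results or treat the seven as confirmed PHB yet.

These are the causes I would consider, in order:

1. The samples were too small and variable. Send 20 to 30 mg of freeze-dried, finely milled leaf per tube, from roughly 300 mg fresh. Have one person cut out only the infiltrated areas, and check whether the seven positives share a collector or harvest day.

2. The leaves made little polymer, or were harvested too soon. Cytosolic PHB yields are usually very low, so consider plastid-targeted enzymes if you aren't already using them. Include P19 and confirm expression of all three enzymes at days three to five, as they can fade later. Five to seven days is a reasonable first harvest for plastid constructs, but cytosolic PHB builds up slowly and can still be undetectable at peak expression. For cytosolic constructs in N. benthamiana, re-infiltrate the same patches, including controls, on day 5 and harvest on day 13. The best timing is uncertain, so compare an earlier harvest before shortening this.

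3. Water reduced recovery. It hinders acid methanolysis, so if the tissue went into our digestion wet, that could have contributed. We should check the preparation record, and freeze-drying will remove the problem next time.

4. The signal is leaf background. A coeluting compound or a little free 3-hydroxybutyrate could produce borderline positives. Empty-vector leaves and GC-MS confirmation will test this, and washing the powder with warm methanol removes soluble interference while leaving the polymer.

The quickest way to separate these is a small pilot before another full set. Tell us the enzyme targeting and harvest day, and send three replicates of your most promising construct, plus enough empty-vector powder for us to run it both alone and spiked with PHB before digestion. Poor spike recovery would point to our preparation, similar peaks in the unspiked control to background, and good recovery with little sample signal to low production.

If the signal is still marginal, the fallback is to extract polymer from about 200 mg of dry leaf with hot chloroform, concentrate it, and measure by GC-MS with selected ion monitoring.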